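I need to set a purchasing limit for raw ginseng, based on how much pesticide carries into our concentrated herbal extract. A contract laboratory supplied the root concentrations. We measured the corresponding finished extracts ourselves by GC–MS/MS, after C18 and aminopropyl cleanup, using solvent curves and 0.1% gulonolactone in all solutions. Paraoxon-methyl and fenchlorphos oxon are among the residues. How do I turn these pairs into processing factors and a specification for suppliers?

Against solvent curves, those two oxons can register at roughly half their true concentration in herbal extracts, contrary to the enhancement analysts expect. Adding gulonolactone everywhere does not ensure equal response, and it may produce the suppression jointly with the matrix while improving other pesticides. A halved extract result halves your processing factor and makes the purchasing limit twice too generous. Settle the concentrations first.

1. Ask how the root results were validated, since biases in different matrices need not cancel.
2. Check your existing cleanup using finished extract. Prepare solvent standards (A), spikes added after cleanup (B) and spikes added before extraction (C) at matching levels spanning your readings and product limit. Measure triplicates with gulonolactone and without, deducting unspiked signals.
3. Work out B/A − 1 for the matrix effect, C/B for preparation recovery and R = C/A for apparent recovery. Poor C/B calls for a different preparation. Poor B/A calls for different calibration or protectant conditions.
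4. Demand R between 70% and 120%, with RSD no higher than 20%, for each analyte. Revalidate the whole panel if you alter the protectant, since compounds such as cyhalothrin may depend on it.
5. Remeasure failing compounds without protectant, with matrix-matched standards or by standard addition. Prove the remedy on a new spike at the limit.
6. Divide the validated extract concentration by the root concentration to obtain each processing factor. Divide the product limit by that factor for the purchasing limit, allowing for batch variation and residues from other ingredients.

In the meantime, failing compounds are not quantifiable, and measured/R is only a planning estimate. Before you have R, provisionally double just these two oxons, leaving already compensated results alone. Hold and retest product reading above about half its limit. Evidence for that factor is slim and the mechanism is unconfirmed, so keep it out of the supplier specification.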